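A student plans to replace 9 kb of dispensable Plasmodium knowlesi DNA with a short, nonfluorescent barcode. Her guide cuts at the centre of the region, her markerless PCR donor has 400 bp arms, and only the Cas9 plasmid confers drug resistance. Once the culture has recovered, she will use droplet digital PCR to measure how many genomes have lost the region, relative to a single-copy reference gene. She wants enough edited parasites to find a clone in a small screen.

Question 1: Does a deletion this large need a second guide?

It probably does not. Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die, and editing among survivors declines only gradually with distance.

Question 2: What should she change first?

She should extend both arms to at least 800 bp. Nearly 5 kb from the cut, that raises the expected edited share from around 15% to around half.

Question 3: Does using digital PCR alter this advice?

No, because the readout does not affect repair. The estimates have little evidence behind them, however, so her own measurement should guide cloning.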